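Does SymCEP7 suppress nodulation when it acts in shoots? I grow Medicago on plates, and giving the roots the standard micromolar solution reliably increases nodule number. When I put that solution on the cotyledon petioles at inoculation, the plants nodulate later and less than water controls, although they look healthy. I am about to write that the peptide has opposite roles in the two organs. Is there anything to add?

That conclusion would mistake an excessive dose for the peptide's normal role. Petiole application skips the root's endodermal barrier, which is probably why it needs far less. Expect extra nodules between 10 pM and 10 nM, no clear response at 100 nM, and your inhibition at 1 µM. Why excess inhibits is unknown.

Before writing, dilute in tenfold steps down to 1 pM and test each level against water, counting early and on day 14. Keep starting at inoculation. Then check that any increase at 10 nM vanishes in the cra2 receptor mutant.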